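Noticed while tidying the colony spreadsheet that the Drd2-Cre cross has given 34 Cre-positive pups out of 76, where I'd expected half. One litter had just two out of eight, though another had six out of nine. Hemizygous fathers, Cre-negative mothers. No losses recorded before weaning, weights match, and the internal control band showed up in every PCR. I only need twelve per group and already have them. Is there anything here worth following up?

No, this looks like ordinary Mendelian transmission. You expected 38 positives, with a standard deviation of about 4.4, so 34 is well within chance (two-sided p of roughly 0.4).

The litters are unremarkable too. Two or fewer positives out of eight turns up in about one litter in seven, and six or more out of nine in about one in four. With no recorded losses, matching weights and working internal controls, nothing suggests a viability or genotyping problem.

Go ahead with your twelve per group, balancing sex and litter across groups where you can. When you next breed a cohort this size, plan on about 32 to 36 pups, since aiming for exactly 24 will usually leave one genotype short.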